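When does a baseline contain some of the effect being measured? Consider immune cells in a collagen droplet, with equal attractant added inside and out. They should wander randomly, but can creep outward, possibly because the gel captures attractant and creates a gradient. Treating this as zero understates migration up a deliberate gradient. The act of preparing a control can reproduce part of the test.

**Worked case**

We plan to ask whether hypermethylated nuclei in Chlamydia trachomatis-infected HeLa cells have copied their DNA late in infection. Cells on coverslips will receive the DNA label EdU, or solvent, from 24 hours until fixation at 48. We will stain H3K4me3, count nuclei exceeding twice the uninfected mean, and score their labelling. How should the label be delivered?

Labelled and solvent wells will share a delivery step, so comparing them cannot reveal anything that step does. Its effect simply becomes the accepted zero. Delivery in fresh medium would be the counterpart of preparing the uniform droplet. Labelled and solvent wells might agree perfectly, suggesting harmless labelling, while both had lost some of the hypermethylation we meant to study.

That direction is a particular fact about this infection: replacing medium at 24 hours partly suppresses the mark at 48, perhaps by resupplying demethylase cofactors. Therefore, take about 100 µL of each well's own medium, mix in the label and return it. For 10 µM in 500 µL, use 2.5 µL of 2 mM stock, and treat solvent wells identically. Leave additional infected wells untouched, with uninfected counterparts. If delivery has preserved the phenotype, solvent and untouched wells should agree in both intensity and percentage of hypermethylated nuclei.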